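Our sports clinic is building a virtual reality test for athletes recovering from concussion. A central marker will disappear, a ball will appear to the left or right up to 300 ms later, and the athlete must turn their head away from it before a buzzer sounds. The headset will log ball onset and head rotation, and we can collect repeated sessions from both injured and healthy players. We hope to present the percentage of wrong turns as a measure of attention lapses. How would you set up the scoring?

Score each turn according to how long after the ball it began. When people must urgently move their eyes away from a cue, accuracy sinks below chance at about 100 ms and then rebounds. Labs disagree somewhat on that pattern, and head turns need not follow it. If they do, though, a healthy player who turns early could look less attentive than an injured one who waits.

Subtract ball onset from the start of the first head rotation, and leave anticipatory turns in. For each group, plot turns away / (turns away + turns toward) against that interval. Sliding bins of 20 ms for pooled data, or 40 ms per athlete, are a reasonable start. Adjust the pilot until you have everything from blind guesses to unhurried turns.

If accuracy is still improving at the longest intervals, try delaying the buzzer so that you sample well beyond 300 ms. If almost all turns fall where accuracy has levelled off, keep your percentage. Otherwise, compare the groups' curves, and calculate lapses only from the final level portion of each.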